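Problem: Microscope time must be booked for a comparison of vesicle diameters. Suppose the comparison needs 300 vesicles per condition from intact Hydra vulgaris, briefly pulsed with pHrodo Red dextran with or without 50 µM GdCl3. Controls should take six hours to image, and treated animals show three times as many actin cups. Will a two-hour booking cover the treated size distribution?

High cup counts arise when cups form more often, last longer, or both, so they do not establish vesicle supply. In these animals, gadolinium can markedly increase cups without detectably increasing pHrodo puncta. The cups may fail to close, or the dye may miss their vesicles. Two hours could therefore leave your size distribution badly undersampled. Run a pilot with the planned dextran pulse and count puncta in both conditions, since treatment could shift the yield either way. Book six hours and equal animal numbers for each, and cut back only after a repeatable vesicle gain.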